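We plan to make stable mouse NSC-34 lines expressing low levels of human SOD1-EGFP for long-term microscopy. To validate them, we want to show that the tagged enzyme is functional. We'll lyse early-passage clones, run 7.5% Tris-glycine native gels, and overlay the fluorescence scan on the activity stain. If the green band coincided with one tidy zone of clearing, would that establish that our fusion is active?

Best answer: Your argument needs one band to mean one species, in a sample that contains related forms. When two forms have similar mobility, the one you weren't looking for disappears into the one you were. Bacterial plasmids get undercounted this way: a large circle, once cut open, can run on top of a linear plasmid of similar length.

Your uncounted species is the mouse SOD1 already in the cells. It is active and nonfluorescent, so the glow could come from one protein and most of the clearing from another. With low expression especially, you might approve a clone whose fusion barely works.

On your gel, SOD1-EGFP sits too close to the host enzyme to assign that activity reliably. Use SOD1-tdTomato for zymography, checking that parental cells and an inactive G85R fusion leave no clearing at its positions. That tests only the tdTomato fusion, so build the lines with that tag if they must pass this assay. EGFP lines remain useful for imaging and denaturing immunoblots.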